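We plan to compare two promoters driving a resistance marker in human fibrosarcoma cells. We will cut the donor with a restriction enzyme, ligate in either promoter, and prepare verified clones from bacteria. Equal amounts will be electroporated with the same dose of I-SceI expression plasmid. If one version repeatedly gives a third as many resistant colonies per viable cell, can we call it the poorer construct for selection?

A digest followed by a threefold shortfall does bring something to mind. DNA that enters cells with open ends can be less productive, probably because some is degraded before it can integrate. In electroporated fibrosarcoma cells, pre-cut donor falls short of donor cleaved internally by about that much, which could pass for a weak construct.

For that to happen, however, the donor must be linear at delivery. Your digest is only a cloning step. After ligation and growth in bacteria, both versions are circles, and both meet I-SceI only inside the cell.

So yes, read the result in the ordinary way. With DNA matched and viability accounted for, that version yields fewer selectable integrants under your conditions. Run the comparison as planned and keep the more productive construct.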